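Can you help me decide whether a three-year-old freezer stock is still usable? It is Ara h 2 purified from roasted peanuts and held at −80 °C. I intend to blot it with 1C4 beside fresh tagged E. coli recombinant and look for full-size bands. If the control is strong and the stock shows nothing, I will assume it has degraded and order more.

Most people would first try a non-reducing blot to spare the disulfides, trusting the recombinant to validate it. But 1C4 misses even intact roasted-peanut Ara h 2 that way while detecting the control, so you could discard a sound stock.

Mix three volumes of thawed sample with one of 4× SDS buffer containing 300 mM DTT. Heat for 10 minutes at 95 °C and blot 2 µg. Full-size isoforms run near 16–18 kDa. Hold the order, and judge degradation from that reduced sample.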